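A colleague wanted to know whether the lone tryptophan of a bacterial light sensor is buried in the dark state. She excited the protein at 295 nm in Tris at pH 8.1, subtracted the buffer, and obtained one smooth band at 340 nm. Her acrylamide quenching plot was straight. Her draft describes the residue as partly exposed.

Most people would read exposure straight from the peak and slope, as she did. However, a buried tryptophan accompanied by tyrosinate can give both results. Tyrosinate is excited at 295 nm, emits at 340-345 nm and survives buffer subtraction. Its fraction is 1/(1 + 10^(pKa − pH)), so a tyrosine whose pKa has fallen to 8 would be about half ionized here.

She should first replace the tryptophan and measure that protein under identical conditions, including concentration. Negligible emission would let her interpretation stand.

If a band remains, she should follow the variant's 295 nm absorbance across pH, with free tyrosine for comparison. A transition near 8 points to tyrosinate, provided impurities, unfolding and chromophore changes are ruled out. She can then observe the site alone by incorporating 7-azatryptophan, exciting at 310 nm and recording anisotropy decay near 380 nm. Unlabelled sensor must give no band, and labelled sensor must cycle normally. A correlation time around 1 ns would show mobility, which supports exposure without proving it.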